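How much surgery can a sham contain before it becomes a treatment? To model glaucoma, you tie a thread tightly around a rat's eye. For the sham, you might just lay it flat. Pressure is normal at first, but weeks later it can climb, probably because the loop draws in, and retinal cells die.

You are now comparing damage with damage. Any control built as a gentler version of the intervention may retain some of its action, and whatever it retains is missing from your answer. Let's take that to muscle.

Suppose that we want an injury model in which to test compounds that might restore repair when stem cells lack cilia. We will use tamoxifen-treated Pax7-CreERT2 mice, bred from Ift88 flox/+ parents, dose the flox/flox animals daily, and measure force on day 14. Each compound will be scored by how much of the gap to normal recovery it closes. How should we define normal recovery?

You will be tempted to use every Cre-positive sibling that isn't a knockout. But two in three of those have undergone a gentler version of the deletion. They are your flat sutures. They pull "normal" down, so the knockout deficit shrinks, and a compound that restores only part of the lost function could look like a cure.

You couldn't deduce this from the genotype, so remember it: removing one Ift88 allele from adult muscle stem cells can reduce both their ciliation and muscle regeneration. And whereas a surgeon can loosen a loop, you need different animals. Define normal recovery with Cre-positive +/+ littermates given the same tamoxifen. Expect only one Cre-positive pup in four to qualify, breed accordingly, and keep heterozygotes out of that average.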